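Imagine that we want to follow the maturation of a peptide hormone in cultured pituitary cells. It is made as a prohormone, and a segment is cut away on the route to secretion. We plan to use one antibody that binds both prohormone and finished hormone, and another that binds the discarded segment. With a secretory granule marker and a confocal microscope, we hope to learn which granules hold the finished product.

You will be tempted to reason that any granule seen only by the first antibody holds cleaved hormone. But that treats a missing signal as proof of a missing segment.

Consider the enzyme TRAP in MDA-MB-231 breast cancer cells. Even when a blot finds precursor and no cleaved form, an antiserum to total TRAP stains vesicles that an antiserum to the precursor's loop misses. Perhaps the loop is covered up, or perhaps the sera differ in sensitivity or specificity. The effect is established for that pair of rabbit sera in those cells, after paraformaldehyde and Triton. It may or may not affect our hormone, so we start by checking.

First, and most important, find comparable cells that contain prohormone but no detectable cleaved product. Cells lacking the processing enzyme are candidates. Confirm this on a reducing blot, and don't take an inhibitor's effect on trust. Cleaved TRAP is still present in overexpressing cells after a day in the cathepsin K inhibitor odanacatib.

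Second, stain the control and experimental cells side by side with each antibody, and collect z-stacks at matched settings.

Third, make sure the control is bright enough to judge. Two nearly blank images tell you nothing about agreement.

Fourth, sum each stack, outline each cell's cytoplasm, and calculate the coefficient of variation, which is 100 times the standard deviation divided by the mean pixel intensity. A standard deviation of 30 with a mean of 60 would give 50 percent. The higher the value, the more punctate the stain. You can also compare each antibody's three-dimensional Pearson correlation with the granule marker.

Now decide. If the antibodies agree in a bright control and part company only where cleavage occurs, provisionally assign the extra granules to finished hormone. If they disagree in the control, or you have no control, report granules stained by the all-forms antibody and leave their form unnamed.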